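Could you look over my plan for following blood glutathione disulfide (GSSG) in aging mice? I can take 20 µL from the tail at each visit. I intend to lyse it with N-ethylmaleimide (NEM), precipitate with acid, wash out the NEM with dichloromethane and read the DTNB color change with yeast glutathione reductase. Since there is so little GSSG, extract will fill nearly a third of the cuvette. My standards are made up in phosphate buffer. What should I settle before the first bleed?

Replace the dichloromethane with 1-octanol. NEM has to go because it inhibits the reductase, but dichloromethane itself costs about half the cycling rate at your loading, probably because some dissolves in the aqueous layer. Against buffer standards, your mice would read about twofold low. Extracting the standards corrects that bias but leaves the signal weak. Chloroform and ethyl acetate are worse, whereas octanol barely dissolves in water and preserves about 95% of the rate.

1. Immediately dilute the blood tenfold in hypotonic buffer containing 2–2.5 mM NEM. Wait two minutes, add trichloroacetic acid to 1.5–2% and centrifuge. Avoid prolonged NEM exposure, which slowly modifies GSSG.
2. Shake 150 µL of supernatant with 750 µL of octanol for two minutes. Spin for 30 seconds at 10,000 × g and discard the upper layer, which is the octanol.
3. Extract three times in all. Each round leaves about a fifth of the NEM, taking 2 mM to about 16 µM. No evaporation is needed.
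4. Add the aqueous layer to 350 µL of 0.2 M phosphate, pH 7.4, and 5 µL of 2 M Tris base. Confirm the pH on a mock extract.
5. Add DTNB and NADPH to 0.15 mM each, start with reductase at 0.2 U/mL final and record A412 for two minutes. Keep everything at one temperature.
6. Subtract the blank slope, divide by the calibration slope from identically processed standards and correct for dilution.

Before bleeding the cohort, compare a processed standard with GSSG in plain buffer. If it is much slower, test acid alone, then acid plus solvent, then both with NEM. Aim for your lowest standard to run at least three times as fast as the blank, and check linearity with each enzyme lot. The evidence for this procedure is limited and comes from human blood, so verify precision and spike recovery in mouse blood.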